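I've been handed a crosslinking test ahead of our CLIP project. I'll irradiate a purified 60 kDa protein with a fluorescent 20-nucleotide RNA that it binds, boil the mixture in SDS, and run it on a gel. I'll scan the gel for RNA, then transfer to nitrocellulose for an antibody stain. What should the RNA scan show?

Labelled RNA and a supposedly selective solid make me pause, because surfaces can collect more than their intended target. Lead-capturing DNA beads, in dilute buffer, hold the metal even when the sequence is wrong. On CLIP membranes, non-crosslinked RNA can likewise remain and supply around 8% of the signal, with some products keeping more.

That requires the RNA to meet the membrane before it is measured, and my scan comes before transfer. Within the gel, boiling in SDS will have separated noncovalent partners, and such a short RNA will run far ahead of the protein. I expect free RNA near the front and, if crosslinking works, a band a little above 60 kDa. I'll scan below saturation and read that shifted band as crosslinked RNA, as usual.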